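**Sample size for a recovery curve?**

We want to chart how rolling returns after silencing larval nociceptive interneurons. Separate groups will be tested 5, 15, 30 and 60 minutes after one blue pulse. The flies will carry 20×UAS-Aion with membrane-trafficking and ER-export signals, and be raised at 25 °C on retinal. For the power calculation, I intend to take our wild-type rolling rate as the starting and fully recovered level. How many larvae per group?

**Best answer**

Your calculation assumes that a switchable protein does nothing while off, even though it is being both made in bulk and shipped efficiently. Better shipping reduces the requirement, so bulk production can become an overdose that moves the resting level. Any calculation anchored to that level inherits the error.

In your case the anchor is wild-type rolling, which these larvae will probably fall below without ever seeing the pulse. The real range will be narrower than you planned for, leaving you underpowered. Their curve will also head towards a lower ceiling, so you could mistake a permanent deficit for very slow recovery. Extra larvae won't correct that.

Settle the line before the numbers. Once Aion has these signals, 5×UAS is sufficient to inhibit this circuit, and 20×UAS impairs nociception before activation. Why it does so is unresolved. Use a 5×UAS construct, such as pUAST-attB at attP2, and check dark-reared, retinal-fed larvae against parental and no-retinal controls. If they agree, pilot the five-minute point and calculate group sizes from that line's own unlit and silenced rates. Include unlit larvae at every time point, and add a later one, since recovery may be incomplete at an hour.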